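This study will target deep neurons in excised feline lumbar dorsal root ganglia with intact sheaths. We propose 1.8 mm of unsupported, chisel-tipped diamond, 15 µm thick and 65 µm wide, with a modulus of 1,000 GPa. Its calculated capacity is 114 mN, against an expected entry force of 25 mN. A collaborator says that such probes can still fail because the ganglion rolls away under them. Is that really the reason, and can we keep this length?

Tissue movement is only a possible explanation, as are tip slip and tougher patches of sheath. Thin shanks do often buckle on these ganglia despite severalfold pinned-tip margins, and stiffening helps whichever is responsible.

We will therefore calculate P = π²EI/(KL)² with the free-tip value K = 2, taking I as width × thickness³/12. This rates our draft at only 14 mN. We will measure entry force with a shank too stiff to buckle and require three times that load. For 25 mN, we will keep the 1.8 mm length and increase the thickness to 27 µm.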